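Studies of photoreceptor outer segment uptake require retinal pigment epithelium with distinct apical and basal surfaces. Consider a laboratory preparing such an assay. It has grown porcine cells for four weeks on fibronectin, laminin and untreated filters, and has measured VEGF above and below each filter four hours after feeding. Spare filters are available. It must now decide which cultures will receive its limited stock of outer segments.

Most workers would first pick the highest basal:apical VEGF ratio. Over so short a collection, however, polarized cells on coatings can give equal or apically biased readings, favoring untreated filters. Select by membrane protein distribution instead. Stain cross-sections of the spares for the basolateral marker bestrophin-1. On each side, divide summed fluorescence by signal area, then divide the basolateral value by the apical one. An index above one indicates correct polarity. Use the surface with the highest donor-averaged index, treating differences within donor variation as ties. VEGF serves only as corroboration.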